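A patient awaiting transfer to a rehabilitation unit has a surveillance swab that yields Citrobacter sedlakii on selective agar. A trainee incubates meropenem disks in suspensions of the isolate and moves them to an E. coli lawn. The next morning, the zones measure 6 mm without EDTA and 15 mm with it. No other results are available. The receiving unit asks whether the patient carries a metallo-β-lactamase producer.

**1. Does the 9 mm increase answer the unit's question?**

No. It passes the 5 mm threshold, but this species has a chromosomal class A enzyme, SED-1, that may degrade meropenem at the assay's heavy inoculum. EDTA might spare the drug by suppressing the bacteria. The evidence is sparse and the mechanism unproven. Report both tests as positive, with carbapenemase and enzyme class unconfirmed, and maintain precautions.

**2. What should the trainee do next?**

The trainee should order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, then repeat the assay with imipenem and imipenem-relebactam beside serine and metalloenzyme controls. Zone recovery with relebactam favors a serine enzyme, judged against those controls because no cutoff is validated. Resistance with a metallo-β-lactamase gene upholds the original reading.

**3. Would low MICs and negative PCR justify ending precautions?**

They would not. IMP-27 producers can have low carbapenem MICs, escape PCR and test susceptible to ceftazidime-avibactam. Inhibitor testing or sequencing must come first, and any isolate still unresolved should be sequenced.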